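A hasty reader, learning that glutaraldehyde hardly reacts with double-stranded DNA, would conclude that detergent must remove DNA from fixed protein complexes. In fact, short DNA stays with mildly fixed p53 protein on cold detergent gels. How it is held is unknown.

The same reader would reject alkaline extraction for a sequencing method that needs paired DNA strands, because alkali parts them. Yet certain alkaline extracts, once cleaned, sequence well, also for unknown reasons. These cases share an error of prediction, in which a signal is written off without being tested.

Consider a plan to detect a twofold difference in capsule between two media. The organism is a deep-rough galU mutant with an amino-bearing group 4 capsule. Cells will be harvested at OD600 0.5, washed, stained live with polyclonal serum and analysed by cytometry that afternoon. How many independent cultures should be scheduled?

The number depends on scatter, which depends on a preparation that has written off fixation. Formalin, like the detergent and the alkali, looks fatal to the signal, but polyclonal binding persists. It is a further, particular fact that these cells can stain weakly and erratically when live. Formaldehyde probably anchors otherwise detachable capsule by its amino groups. Extra live replicates would thus only sharpen an underestimate.

Fix first, and then calculate the replication. Pellet once without washing, resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin, and agitate overnight at room temperature. Wash and stain on the second day. In a pilot, treat several cultures both ways, checking that fixation improves the specific signal and leaves polymer-negative and preimmune controls negative. If so, use the variation among the fixed cultures to size the experiment.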